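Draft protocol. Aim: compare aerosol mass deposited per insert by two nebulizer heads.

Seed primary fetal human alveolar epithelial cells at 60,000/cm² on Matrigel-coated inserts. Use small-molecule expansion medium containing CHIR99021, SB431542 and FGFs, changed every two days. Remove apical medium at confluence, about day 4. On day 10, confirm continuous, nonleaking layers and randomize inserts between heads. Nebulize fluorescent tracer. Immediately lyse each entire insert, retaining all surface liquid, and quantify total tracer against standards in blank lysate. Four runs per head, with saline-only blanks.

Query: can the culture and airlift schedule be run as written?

The measured quantity is the tracer mass that lands on an insert, so the culture schedule matters only if it changes capture or recovery, especially if it does so unequally between heads.

The first concern is that CHIR99021, SB431542 and FGFs favor a proliferative state, and six days at the air interface in that medium may not produce mature alveolar epithelium. That would matter for uptake, surfactant or transport measurements. Deposition, however, is governed mainly by droplet size, flow and chamber geometry, and maturity should have little influence on it.

Next, the layer might thin or leak after an airlift on day 4, letting tracer escape basolaterally. A head delivering more liquid could then lose more. But integrity is confirmed on day 10, just before exposure, and immediate lysis leaves little time for passage. A poor culture would cost inserts without silently biasing the result. Fetal epithelium can also secrete fluid, making some surfaces wetter than others, but all surface liquid is retained and randomization spreads that variation across both heads.

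The remaining question is whether the assay treats the two deposits alike. Different droplet sizes could leave different fractions of tracer on or inside cells, yet lysing the whole insert collects both. Standards in blank lysate account for quenching by cell material and Matrigel, while saline blanks capture background fluorescence. Four runs per head limits precision, since the run is the independent unit, but it does not favor either head.

None of these risks is likely to distort the comparison. The culture and airlift schedule can be run as written, with good confidence for this endpoint.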